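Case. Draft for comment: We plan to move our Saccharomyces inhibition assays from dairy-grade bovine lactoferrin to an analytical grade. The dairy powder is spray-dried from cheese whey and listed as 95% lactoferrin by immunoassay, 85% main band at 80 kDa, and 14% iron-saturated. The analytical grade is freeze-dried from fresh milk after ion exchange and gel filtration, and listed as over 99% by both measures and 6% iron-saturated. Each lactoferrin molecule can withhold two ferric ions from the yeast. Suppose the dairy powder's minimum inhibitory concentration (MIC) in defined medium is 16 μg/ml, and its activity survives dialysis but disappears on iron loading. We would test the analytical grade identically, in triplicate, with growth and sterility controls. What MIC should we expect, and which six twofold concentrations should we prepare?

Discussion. Let's start with what iron withholding alone would predict. The dairy powder has about 0.95 × 0.86, or 0.82, of its theoretical capacity free, against 0.93 for the analytical grade. That moves the MIC from 16 to about 14 μg/ml, effectively the same well.

But is intact lactoferrin doing the work? At 16 μg/ml we have 0.2 μM protein, able to bind roughly 0.33 μM iron. Our medium's iron isn't stated, but I know ordinary yeast nitrogen base supplies around 1 μM, so simple sequestration looks doubtful.

Now consider where the powder has been. Cheese whey has met rennet and starter proteases before being spray-dried. The immunoassay counts 95% as lactoferrin, while only 85% runs at full size. Those are different measurements, but the gap would fit cleaved material that antibodies still recognize. Cleaving lactoferrin is known to expose or release cationic regions that can be far more antifungal than the parent protein. Fresh milk avoids the cheesemaking enzymes, and gel filtration removes free fragments, so the purer product may have lost the most active component.

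Does dialysis rule that out? It argues against salts and small free molecules, but large fragments, nicked protein and peptides stuck to the parent can all stay inside. Iron loading sounds more decisive, yet it also closes and stabilizes the lobes, including potentially nicked ones, and added iron may protect yeast against cationic peptides. Neither result shows that intact protein accounts for the potency. An unrelated whey contaminant is also possible, but purification would remove that too, pushing the MIC the same way.

So I think weaker activity is more likely than equal activity, though the fragment explanation is unproven and the size of the shift is a guess. A series centred on 16 risks growth in every well, whereas one starting there would still reveal retained potency.

I would expect an MIC several times higher, perhaps 128 μg/ml or more, and prepare 16, 32, 64, 128, 256 and 512 μg/ml, running the dairy powder alongside to confirm that any shift belongs to the material.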